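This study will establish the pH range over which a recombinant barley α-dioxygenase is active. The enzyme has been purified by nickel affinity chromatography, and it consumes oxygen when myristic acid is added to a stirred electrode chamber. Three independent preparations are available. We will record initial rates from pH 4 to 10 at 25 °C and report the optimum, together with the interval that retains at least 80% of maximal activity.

A purified α-dioxygenase's rate depends on which buffer is present as well as on pH. Phosphate and PIPES can remove much of the activity, and HEPES and MOPS are also suspect. A universal mixture would carry any inhibitor into every measurement. Since inhibition can change with protonation, scaling to the maximum could still leave a falsely narrow interval. We will therefore use single buffers, omit these four, and regard MES and TAPS as unvalidated.

1. We will make 0.2 M stocks containing, per 100 mL, 1.64 g anhydrous sodium acetate (pH 4–6), 2.42 g Tris base (pH 7–9) or 1.50 g glycine (pH 9–10). Acetate and Tris will be titrated with HCl and glycine with NaOH, all at 25 °C, for use at 0.1 M.

2. The reference reaction will contain Tris at pH 7, 2 mM myristic acid and 1% (v/v) Triton X-100, which substantially raises measured activity.

3. Each preparation will be assayed in both Tris and glycine at pH 9, because evidence from a few homologues may not transfer to barley. Any further buffer will be added to the reference at increasing concentrations, with pH and ionic strength matched, and rejected if rates decline beyond replicate scatter.

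4. We will measure pH before and after each reaction. Capacity equals 2.3 × C × f × (1 − f), where C is buffer concentration and f = 1/(1 + 10^(pKa − pH)). Acetate at pH 6 and Tris at pH 7 provide only about 12 and 17 mM per pH unit, which should suffice for roughly 0.25 mM oxygen. Neither covers pH 6.5 well.

5. Each buffer will form its own plotted series, and disagreement at shared pH will be reported as a buffer effect without averaging. A narrow optimum will require confirmation in a second buffer. Low rates in acid will be flagged as possibly reflecting poor substrate solubility.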